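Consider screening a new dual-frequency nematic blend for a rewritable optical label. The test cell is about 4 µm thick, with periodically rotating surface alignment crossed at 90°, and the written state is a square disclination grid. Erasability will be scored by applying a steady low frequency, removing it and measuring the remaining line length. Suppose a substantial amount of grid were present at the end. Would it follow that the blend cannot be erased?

Remaining line length reflects both the material and the drive history. In 1952H and 1999A, direct low-frequency drive can leave a partly restored grid, while a downward sweep through the crossover leaves fewer defects. Failure under direct drive therefore cannot establish that a blend is unerasable. Whether yours behaves similarly needs checking. Find its crossover at the working temperature, sweep from above to below at constant amplitude, hold, and switch off. Measure the relaxed texture at zero field, including without polarizers. Score the blend after repeating both resets on rewritten grids at equal voltage and total time.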